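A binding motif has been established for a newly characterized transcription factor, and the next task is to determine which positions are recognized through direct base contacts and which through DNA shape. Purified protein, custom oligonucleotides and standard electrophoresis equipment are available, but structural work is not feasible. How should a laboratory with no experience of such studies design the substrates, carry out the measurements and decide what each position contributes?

I'd use quantitative gel shifts, first to find which positions matter, then to test them with base analogs that change individual groups.

Center the motif in a 25 to 30 bp fluorescent duplex. Measure its Kd with twelve twofold protein dilutions, keeping probe at least fivefold below Kd. Start with 20 mM Tris pH 7.5, 100 mM KCl, 1 mM DTT, 5% glycerol and 0.1 mg/mL BSA. Incubate for 30 minutes, confirm that longer changes nothing, and run on a cold 6% native gel in 0.5x TBE.

Next, test all three substitutions at each position as inexpensive unlabeled competitors, in triplicate, alongside wild-type and scrambled controls. Follow up effects above twofold:

- Replacing T with deoxyuridine tests the major groove methyl. Also compare C:G with 5-methyl-C:G, since the uracil complex may rearrange and mask the loss. If the tests disagree, footprint 60 bp versions with DNase I, free and bound. Methyl-C rescue with a normal footprint supports methyl recognition.
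- Using 7-deaza-A or 7-deaza-G tests contacts to purine N7.
- Replacing A:T with inosine:C changes the major groove while preserving the minor groove edge.
- Replacing G:C with inosine:C removes the minor groove amino group.

A large loss from removing one major groove group suggests direct contact, but unchanged affinity doesn't exclude it. Tolerance of inosine:C at an A:T pair, combined with sensitivity to A-tract disruption or flanking changes, suggests minor groove or shape recognition. Compare those affinities with DNAshapeR predictions.

Analogs also alter shape, so require two agreeing tests per assignment and expect some mixed positions. If analogs are too expensive, methylation interference surveys the purines in one experiment.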